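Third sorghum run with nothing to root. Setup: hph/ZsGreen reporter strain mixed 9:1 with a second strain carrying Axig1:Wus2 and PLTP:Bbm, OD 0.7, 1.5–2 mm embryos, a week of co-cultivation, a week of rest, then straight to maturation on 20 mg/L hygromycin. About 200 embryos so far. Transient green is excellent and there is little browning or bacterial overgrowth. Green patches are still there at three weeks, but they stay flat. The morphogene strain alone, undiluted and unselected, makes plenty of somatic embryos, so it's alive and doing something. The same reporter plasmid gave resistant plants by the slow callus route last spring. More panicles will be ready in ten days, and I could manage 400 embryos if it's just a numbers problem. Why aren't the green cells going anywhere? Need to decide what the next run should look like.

Your green cells most likely aren't getting enough Wus2, so change the helper before adding embryos. Axig1:Wus2 with PLTP:Bbm was designed to make embryos from the cells that receive it. A 9:1 mix relies on Wus2 spreading into neighbors, which takes stronger expression than Axig1 gives, and Bbm acts mainly where it is made. Your morphogene control shows that the strain works on its own cells, but not that it helps others.

Request a helper with PLTP driving both Wus2 and Bbm now. I'd split each panicle across these treatments, keeping total OD at 0.7:

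- Put 200 embryos through the new helper at 9:1 on your current schedule. Budget on roughly 5 to 10 independent, morphogene-free events per 100 embryos until you know your own rate.
- Run 100 with the reporter alone by last spring's callus route, as insurance.
- Keep 40 at 9:1 with the old helper and 20 with the new helper alone as controls. The promoter is the likely cause rather than a proven one, and this checks whether the swap helps.

If the helper can't arrive in time, use your existing strains at 1:1 for the first treatment, with two to three weeks of selection on auxin-containing medium before maturation. This raises co-delivery and lets green cells form callus, although many events will carry morphogenes.

The less likely cause is that hygromycin arrives before the embryos are established. Leave about 20 explants from each mix unselected, and count green somatic embryos two to three weeks after infection. If green patches stay flat beside nongreen embryos even without hygromycin, induction is the problem. If green embryos develop only without selection, add a week of rest and drop to 10 to 15 mg/L.

PCR regenerants for the reporter, hph, Wus2 and Bbm. Even with the right helper, expect some escapes and morphogenes in a third to a half of transgenic plants. Retained copies can impair rooting and fertility, so discard those plants or segregate out unlinked insertions. This week, move your surviving green patches back to callus medium with hygromycin, as some may still give plants.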